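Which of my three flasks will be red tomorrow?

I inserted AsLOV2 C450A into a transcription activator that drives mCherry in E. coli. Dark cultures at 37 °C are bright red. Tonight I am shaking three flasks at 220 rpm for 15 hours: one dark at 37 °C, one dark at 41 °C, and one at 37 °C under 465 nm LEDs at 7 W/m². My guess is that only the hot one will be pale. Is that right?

C450A hybrids still respond to blue light when it lasts for hours, so expect two pale flasks. Only the dark one at 37 °C should be strongly red.

Your guess assumes that losing the photoadduct removes every route to the lit state. Another route remains, probably photoreduction of the flavin, and neither gentle LEDs nor good aeration reliably prevents it. Your flask receives 7 W/m² × 54,000 s, or about 380 kJ/m². That exceeds the roughly 350 kJ/m² sufficient to shut off this sort of hybrid.

Heating to 41 °C typically costs an order of magnitude or more. Since light also leads to an off state, that is a fair starting estimate for the LED flask, though your activator may differ.

Tomorrow, calculate mCherry/OD600 for each flask and divide the cool, dark value by the other two. If you have room tonight, add an illuminated insert-free activator to catch bleaching or toxicity, plus an empty vector for background. Put a thermometer in a lit flask as well, since a few extra degrees would give the same pale result.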